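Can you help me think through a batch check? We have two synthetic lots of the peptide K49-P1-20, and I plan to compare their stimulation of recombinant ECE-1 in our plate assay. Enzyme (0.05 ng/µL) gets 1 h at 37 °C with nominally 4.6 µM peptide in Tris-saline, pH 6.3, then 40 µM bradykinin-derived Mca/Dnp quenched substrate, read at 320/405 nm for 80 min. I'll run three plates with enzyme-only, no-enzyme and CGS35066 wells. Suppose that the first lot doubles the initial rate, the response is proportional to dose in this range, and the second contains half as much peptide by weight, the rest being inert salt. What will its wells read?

Your second lot will deliver 2.3 µM peptide when weighed out as 4.6 µM. The enzyme is roughly 0.5 nM, taking a subunit mass near 100 kDa, so peptide remains in several-thousand-fold excess and binding won't deplete it. Your proportional dose response also rules out saturation hiding the difference.

Substrate could run down, however. At an illustrative turnover of 1–10 per second, the enzyme would consume roughly 0.03–0.3 µM per minute, or 2–24 µM of your 40 µM over 80 minutes, and twice that when stimulated. Late readings could therefore converge, but even the faster case leaves about five minutes before 10% is consumed. Early slopes will preserve the comparison.

Stimulation might also depend on the Mca/Dnp substrate. That would matter for claims about natural substrates, but both lots contain the same peptide acting on the same reporter, so it won't change their relative potency. Dnp will absorb some light at 40 µM, but this should attenuate the initial signals equally.

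Expect the second lot's wells to read about 1.5 times the enzyme-only initial rate, after subtracting the no-enzyme slope. With enzyme alone set to 100, the first lot gives 200 and the second about 150, which is 75% of the first lot's rate and half its stimulation. No-enzyme and fully inhibited CGS35066 wells should stay nearly flat. Doubling the weighed amount of the second lot should restore 200.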